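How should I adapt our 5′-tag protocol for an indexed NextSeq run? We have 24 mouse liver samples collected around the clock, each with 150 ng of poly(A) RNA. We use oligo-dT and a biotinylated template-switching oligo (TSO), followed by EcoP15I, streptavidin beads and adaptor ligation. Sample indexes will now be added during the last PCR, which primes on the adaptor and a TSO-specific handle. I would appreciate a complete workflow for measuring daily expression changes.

Best answer: Libraries made this way can contain byproducts of the oligo-dT primer itself when its 5′ end is unmodified. They get indexed and use up reads along with real tags. Suppress them by putting 5′ biotin-TEG on that primer as well as on the TSO.

Reserving biotin for the TSO looks cleaner, but beads cannot reject an artifact that has acquired the TSO. This may happen when the enzyme copies to the primer's exposed end and switches templates, although that explanation is unproven. The extra poly(A) fragments you capture should be harmless because they have no TSO handle for exponential amplification. You could not count on this with a shared handle or with selection by beads alone.

1. Buy a primer consisting of 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. The TSO needs 5′ biotin-TEG, its unique handle and an EcoP15I site.
2. Copy at least 100 ng of poly(A) RNA into cDNA with each oligo near 1.2 µM, and remove the RNA by hydrolysis.
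3. Generate duplex cDNA through about three PCR cycles, again with biotin-TEG on both primers.
4. Cut with EcoP15I, bind to beads and attach an adaptor whose two-base 5′ overhang is degenerate.
5. Run your indexing PCR for about twelve cycles. Recover the gel band matching the indexed adaptors plus roughly 25 bases.
6. Start reads on the ligated side, so that clusters differ in the early cycles.
7. Before processing all 24 livers, try one RNA with and without the primer modification. Compare the proportion of reads carrying primer sequence or its reverse complement before any filtering. The evidence is sparse and does not tell you how much improvement to expect.
8. Assign tags to genes, widening incomplete annotations to include peaks while avoiding same-strand neighbors. Report tags per million mapped tags, ignoring transcript length.
9. Verify selected rhythms by qRT-PCR. Changes over time are more dependable than absolute levels, and internal EcoP15I sites can skew nearby counts around threefold.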